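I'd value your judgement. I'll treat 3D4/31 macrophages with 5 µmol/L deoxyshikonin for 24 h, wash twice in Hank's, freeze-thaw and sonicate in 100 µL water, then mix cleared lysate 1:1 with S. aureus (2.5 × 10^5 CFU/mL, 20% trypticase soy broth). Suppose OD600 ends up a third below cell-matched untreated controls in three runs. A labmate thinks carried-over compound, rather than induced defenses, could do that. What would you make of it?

Let's follow the compound. At about 272 g/mol, 5 µmol/L is 1.4 µg/mL, and shikonin-type compounds generally need roughly several to tens of µg/mL to stop S. aureus growing. Partial inhibition takes less, so let's say we need a few µmol/L of free compound in the assay.

First we take leftover medium. If each wash leaves a generous 5% behind, two washes followed by lysis and mixing put us around 0.01 µmol/L or lower. That is far too little.

The better version of your labmate's argument is that deoxyshikonin is lipophilic and accumulates in cells, where washing won't remove it. If we assume 1 to 2 mL of medium, we started with 5 to 10 nmol. Reaching 3 µmol/L in the final 200 µL takes 0.6 nmol, so roughly 6 to 12% of the whole dose must arrive free and active. Cells might take up that much, but over 24 hours this reactive quinone also binds any serum protein, reacts with thiols and is metabolised. The same lipophilicity then sends much of the remainder into the debris we spin out, or keeps it bound to lysate protein. If roughly 1% arrives free, we have 0.25 to 0.5 µmol/L, probably too little to cut growth by a third. That margin would narrow if we pooled a large dish into the 100 µL.

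So I would read the result as a modest, treatment-induced increase in the lysate's antibacterial activity, with carryover possible but less likely. We can answer your labmate cheaply by spiking untreated lysate with 0.1 to 5 µmol/L deoxyshikonin, and I would expect little effect at the submicromolar levels likely to be present. If those levels do inhibit, we should measure the residual compound. The OD alone won't tell us which defenses increased, or whether intact macrophages kill better.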